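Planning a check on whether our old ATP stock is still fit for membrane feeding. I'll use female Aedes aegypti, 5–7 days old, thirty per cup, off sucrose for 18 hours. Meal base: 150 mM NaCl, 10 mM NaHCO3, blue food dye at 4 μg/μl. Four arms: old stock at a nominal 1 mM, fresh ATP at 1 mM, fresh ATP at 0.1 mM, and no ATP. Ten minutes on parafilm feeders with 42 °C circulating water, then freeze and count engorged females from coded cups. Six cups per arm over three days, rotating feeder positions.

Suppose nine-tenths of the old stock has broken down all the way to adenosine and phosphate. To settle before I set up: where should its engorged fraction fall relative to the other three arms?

Females probe the warm membrane and taste the meal with sensilla on the labrum. In saline with bicarbonate, ATP triggers a largely all-or-none engorgement, so concentration mainly sets the fraction that fill up. That fraction rises through roughly the micromolar to tens of micromolar range and then levels off. The phosphate chain matters: ADP and AMP are weaker stimulants, and adenosine is essentially inactive.

With nine-tenths broken down, the old meal contains 0.1 mM ATP, 0.9 mM adenosine and about 2.7 mM phosphate. Free phosphate cannot stand in for the chain and adds little to the osmolarity, so this is effectively a 0.1 mM ATP meal.

Could the dye change how acceptable the meal is? It is at the same concentration in all four arms, so any mild taste effect is shared. To spoil the comparison, it would have to nearly abolish feeding or drive engorgement without ATP, and neither is a reasonable expectation for a food dye at 0.4%. The dye can stay as planned.

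The old stock should therefore land alongside fresh 0.1 mM ATP, well above no ATP, and at or below fresh 1 mM. Its engorged fraction will not fall tenfold. Because 0.1 mM is already a strong stimulus, the gap from 1 mM may be small. With 180 females per arm in six cups, differences under roughly 10–15 percentage points will be hard to resolve.

I'll compare arms using cups as replicates and day as a block. If the two fresh arms separate, the old stock should track the lower one. If both sit on the plateau, all three ATP arms will look alike, meaning that the old stock still works for feeding at a nominal 1 mM despite having lost most of its ATP.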